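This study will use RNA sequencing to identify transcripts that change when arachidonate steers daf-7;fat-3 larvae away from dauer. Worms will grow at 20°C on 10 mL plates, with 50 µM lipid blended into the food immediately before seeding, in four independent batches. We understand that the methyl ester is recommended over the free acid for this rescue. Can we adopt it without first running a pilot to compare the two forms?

Yes. With this strain, dose, temperature and feeding method, methyl arachidonate lowers dauer formation, whereas free arachidonic acid has no detectable effect on it. Libraries made from acid-fed worms would therefore miss the rescue that we intend to describe.

Each treated plate will receive 0.5 µmol of ester, added to its bacteria as 5 µL of a 100 mM solution in ethanol. Reference plates will receive 5 µL of ethanol. Cholesterol will be fixed at 13 µM, because ten times that amount partly rescues the strain and would blur the contrast.

Every batch will include companion plates of 80–100 embryos, scored for dauers at 72 hours as routine quality control. One set will carry 90 nM Δ7-dafachronic acid, which shows that the arrest can be rescued but does not verify arachidonate delivery. Should a batch fail to respond to the ester, we will hold its samples while we titrate the dose and measure the lipid in washed worms.

The primary contrast will be methyl arachidonate against ethanol, adjusted for batch, and we will proceed without a pilot.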